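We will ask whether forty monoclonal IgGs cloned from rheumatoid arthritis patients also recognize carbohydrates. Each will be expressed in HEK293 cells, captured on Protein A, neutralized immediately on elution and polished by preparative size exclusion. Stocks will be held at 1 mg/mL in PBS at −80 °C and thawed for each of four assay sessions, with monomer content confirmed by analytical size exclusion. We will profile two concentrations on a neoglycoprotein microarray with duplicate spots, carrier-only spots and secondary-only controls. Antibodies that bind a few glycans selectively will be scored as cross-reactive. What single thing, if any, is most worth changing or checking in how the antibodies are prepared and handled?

We are looking for carbohydrate binding, which is usually weak, on a surface that presents many copies of each glycan. So we should ask what could make an antibody look like a better binder than it is. Acid elution can damage IgG, but we neutralize immediately and then remove aggregates by size exclusion. Those two purification steps also make host lectin carryover unlikely. Binding to the carrier or by the secondary will show up in our controls.

Then we freeze the purified material in PBS and thaw it up to four times. As sodium phosphate buffer freezes, the dibasic salt crystallizes and the remaining liquid can fall by several pH units, while the protein is concentrated against ice surfaces. We would be repeating an acid stress after the step that removes aggregates, with no cryoprotectant. Many IgGs tolerate this, but forty unrelated patient clones will vary.

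Does analytical size exclusion cover us? It excludes gross aggregation, but a sample that reads 99% monomer can still contain oligomers, and larger particles may never leave the column. On a multivalent spot, that small fraction can survive washing when monomer does not, and each aggregate recruits many secondary antibodies. Nor does selectivity protect us, because avidity can amplify a negligible preference for a few glycans into a convincing pattern. Duplicate spots would agree, and the signal would still rise with concentration. Storage damage could therefore produce the very result we plan to score as cross-reactivity.

Repeated freezing in plain PBS is the risk worth removing. We should divide each antibody straight after polishing into single-use aliquots, snap-frozen in a freeze-tolerant buffer such as histidine with sucrose, and exchange into assay buffer before use so that the sugar cannot compete. We should then confirm any hits with a freshly isolated monomer fraction.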